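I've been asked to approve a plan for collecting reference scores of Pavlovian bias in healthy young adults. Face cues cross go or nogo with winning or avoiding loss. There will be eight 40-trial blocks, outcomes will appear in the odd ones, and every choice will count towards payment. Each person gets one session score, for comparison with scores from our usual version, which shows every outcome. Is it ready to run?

I pause at the single score, because it averages periods when people can see what their actions achieve with periods when they can't. Cues keep their learned value when consequences disappear. People may then feel less in control and follow the cues more, or they may just become wary of acting. Either would change the behaviour I'm measuring.

Here that means the even blocks. In this task, withholding feedback cuts pressing mainly for loss cues and raises measured bias by roughly 40%, though that size rests on thin evidence. Pooling would put our reference about a fifth too high, and people taking the usual version would look less biased than their peers. Overall accuracy wouldn't warn me, since it tends to improve slightly.

So I'll send the plan back. We should expect more bias without feedback and score each block type separately, as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Only feedback blocks should be set beside the usual version. I'll also ask for all four accuracies by block type, before anyone reads the higher score as stronger Pavlovian influence.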